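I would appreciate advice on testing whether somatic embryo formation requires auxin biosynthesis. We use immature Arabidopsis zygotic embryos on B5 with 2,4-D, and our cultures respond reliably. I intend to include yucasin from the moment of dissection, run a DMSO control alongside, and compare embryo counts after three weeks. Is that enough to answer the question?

Change the start time. Plating fresh explants on yucasin can kill them all, which looks like a complete block of embryogenesis, and a thriving DMSO control will not reveal the difference. Keep everything on inhibitor-free induction medium for one day, then transfer both groups to their yucasin or DMSO plates. Treatment still begins about five days before new embryo identity is detectable. Track survival separately from yield, and trust a zero only if the explants lived. The evidence for this lethality comes from one laboratory, so include a directly plated group if you want to check it.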